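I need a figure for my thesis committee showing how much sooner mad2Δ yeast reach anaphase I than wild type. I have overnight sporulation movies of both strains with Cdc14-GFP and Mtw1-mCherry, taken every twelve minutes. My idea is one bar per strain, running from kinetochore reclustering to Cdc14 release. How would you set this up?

Score anaphase I by the first abrupt, sustained loss of bulk Rec8, which means refilming both strains with Rec8-GFP replacing Cdc14-GFP. Ignore the pericentromeric remnant. In mad2Δ, Cdc14 is often released before kinetochores even split, so your current endpoint would exaggerate the acceleration.

Then divide each bar into two intervals: reclustering to kinetochore splitting, and splitting to Rec8 loss. Deleting MAD2 lengthens the first and shortens the second, which is metaphase I. Show both beside the total, because a single number lets these effects mask each other.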